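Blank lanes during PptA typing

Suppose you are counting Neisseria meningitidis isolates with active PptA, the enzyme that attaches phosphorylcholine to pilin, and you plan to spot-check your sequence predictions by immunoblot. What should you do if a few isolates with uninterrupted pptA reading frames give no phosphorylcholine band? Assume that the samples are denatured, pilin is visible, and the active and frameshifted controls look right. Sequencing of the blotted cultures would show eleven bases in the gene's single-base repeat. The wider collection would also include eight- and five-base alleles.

Accept the blank lanes and correct the predictions. Meningococcal PptA adds phosphorylcholine when the repeat has eight bases and none detectable when it has eleven. Both keep the frame, so a count based on uninterrupted genes is too high. More antibody or a longer exposure is not the remedy.

1. Change every eleven-base isolate in the collection to OFF, including those you did not blot.
2. Keep ON for eight-base alleles identical to a proven active one, and OFF for frameshifts.
3. Change five to unresolved, as its effect on activity has yet to be pinned down.
4. Run a few independent five-base isolates on the same denaturing blot with both controls. Check pilin again, because its independent loss also empties a lane, and resequence the repeat, because it can shift during growth.
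5. With good controls, call five ON if all show the modification. If none does despite having pilin, call those isolates OFF. If they differ, keep five unresolved and examine other genes in the pathway.

Recalculate the active count from the ON calls, and show any unresolved isolates beside it.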